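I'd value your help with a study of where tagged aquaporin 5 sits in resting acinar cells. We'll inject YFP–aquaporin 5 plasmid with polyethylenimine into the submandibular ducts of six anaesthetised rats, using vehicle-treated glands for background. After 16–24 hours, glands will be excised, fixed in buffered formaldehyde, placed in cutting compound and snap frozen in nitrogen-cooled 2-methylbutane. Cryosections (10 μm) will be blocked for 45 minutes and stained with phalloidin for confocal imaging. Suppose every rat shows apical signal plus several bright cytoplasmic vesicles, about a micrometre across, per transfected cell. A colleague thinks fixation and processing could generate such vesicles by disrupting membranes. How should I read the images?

I'll start with what processing would have to do to produce this picture. It would need to gather a membrane protein into several bright, micrometre-sized bodies inside each transfected cell while leaving the apical domain recognisable. Formaldehyde can cause blebbing, but that mainly gives blisters at the cell surface. Freezing can damage tissue too, but it comes after the proteins have been cross-linked, and ice tends to leave holes and tears. Rapid freezing in 2-methylbutane limits that further. Consistency across rats doesn't exclude an artefact, since all share one protocol, but the morphology is a poor fit. If phalloidin shows continuous, well-shaped canaliculi, I would consider your colleague's explanation unlikely.

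Next I wonder whether the spots are really YFP, since salivary glands contain autofluorescent granules and lysosomes. Those should also appear in vehicle-treated glands and neighbouring untransfected cells. Bright vesicles confined to cells with apical YFP would settle that.

What I would keep in mind is that this is a tagged protein expressed from a plasmid for less than a day. Some will be in transit, and excess may enter endosomes or lysosomes. That could appreciably enlarge the intracellular pool relative to native aquaporin 5, but it affects what the vesicles represent and leaves your question about the tagged protein's location answerable.

So I would read the images as showing that YFP–aquaporin 5 sits both at the apical membrane and in intracellular vesicular compartments of resting acinar cells, and that those compartments very probably existed before fixation. I wouldn't call them a regulated reserve of native channel on these images alone. Imaging a living transfected gland would address your colleague's concern directly, but you don't need it to report this localisation.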